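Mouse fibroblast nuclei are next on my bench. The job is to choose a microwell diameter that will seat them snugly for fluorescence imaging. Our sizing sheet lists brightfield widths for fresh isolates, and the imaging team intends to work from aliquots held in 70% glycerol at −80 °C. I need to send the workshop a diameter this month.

I can't assume the sheet describes those aliquots. HeLa nuclei stored like this are around a quarter narrower than fresh ones when measured on glass soon after dilution. Mouse fibroblast nuclei may or may not follow suit, but a change that large would leave them loose in the wells.

I'll divide one isolation three ways: fresh, glycerol without freezing, and frozen in glycerol. With all three in the same final buffer, I'll take about 20 brightfield widths apiece at five minutes and again after one to two hours. The unfrozen glycerol portion tells me whether the medium alone has an effect, in which case I'll try another.

If the widths agree, the sheet stands. If a difference fades, the team should equilibrate longer before loading. If it stays, 0.74 times the fresh width is only an untried first sketch borrowed from HeLa. In that event I'll send the workshop a diameter based on my own stored nuclei and ask the team to keep their storage procedure constant.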